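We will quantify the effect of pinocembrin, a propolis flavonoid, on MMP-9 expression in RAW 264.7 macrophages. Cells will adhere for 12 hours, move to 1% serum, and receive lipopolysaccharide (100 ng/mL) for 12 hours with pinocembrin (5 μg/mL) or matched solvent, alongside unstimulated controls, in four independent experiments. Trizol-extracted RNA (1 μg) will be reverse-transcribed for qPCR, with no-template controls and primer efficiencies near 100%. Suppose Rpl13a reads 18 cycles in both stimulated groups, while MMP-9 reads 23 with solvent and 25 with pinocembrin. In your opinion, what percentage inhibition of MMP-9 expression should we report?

Your two stimulated groups share the same solvent, serum, timing and RNA input, so pinocembrin is the only intended difference. MMP-9 sits 5 cycles behind Rpl13a with solvent and 7 cycles behind with pinocembrin. With efficiencies near 100%, that two-cycle shift leaves one quarter as much transcript. The identical Rpl13a readings from equal RNA inputs also argue against a moving reference.

One thing that would not cancel is genomic DNA carried through the Trizol extraction, which no-template controls cannot detect. It could add a similar background to both groups and make the inhibition look smaller. To shift the answer by even five percentage points, though, it would have to supply about a quarter of the treated MMP-9 signal, equivalent to a reading near 27 cycles on its own. That is unlikely with a clean extraction, especially with intron-spanning primers, and a no-RT well would confirm it.

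Basal expression also does not cancel if you want to describe inhibition of the induced increase alone. For illustration, if lipopolysaccharide raised MMP-9 tenfold, a fall from 10 to 2.5 would remove about 83% of the rise above baseline. That is a different quantity, which you can calculate from your unstimulated controls, but it does not alter the reduction in expression that you asked about.

I would report 75% inhibition, worded as a reduction of about 75% in MMP-9 mRNA relative to lipopolysaccharide plus solvent, normalised to Rpl13a, with 5 μg/mL pinocembrin at 12 hours. This corresponds to a ΔΔCt of 2 and a relative expression of 0.25. Calculate the confidence interval from the four experiments' ΔΔCt values before converting it to percentages.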